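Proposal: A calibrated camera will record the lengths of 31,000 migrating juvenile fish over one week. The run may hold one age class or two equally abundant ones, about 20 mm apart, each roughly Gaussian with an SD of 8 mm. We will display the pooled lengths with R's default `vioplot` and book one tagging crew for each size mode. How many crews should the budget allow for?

Review: Growth during sampling often smears length classes, but a single week leaves little time for that.

My concern is that staffing hangs on the outline of a smoothed figure. Smoothing moves density from where observations are plentiful to where they are scarce, which lowers summits and raises the ground between them. Where the hollow is slight to begin with, none may remain.

Two classes here would be 2.5 SD apart, which makes just such a hollow. Default `vioplot` draws equal groups at that distance as one bulge, even with a sample this large, and excessive smoothing is the probable reason. The proposed rule would therefore book one crew whether the river holds one class or two, and the tagging could end up with half the staff it needs.

Budget for two crews, and do not release the second on the strength of the violin, because one bulge from this function is insufficient to call the lengths unimodal. Specify `diptest::dip.test` on unrounded lengths, together with `DataVisualizations::MDplot` and a finely binned histogram. Before the season, simulate 31,000 fish as one class and as two classes 16 to 24 mm apart, and apply the same functions, repeating the test about 100 times per setting. Include uneven classes, which are likely to need a wider gap. Drop to one crew only if the real data give no evidence of multimodality and the simulations show that a 20 mm gap would reliably have been found.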